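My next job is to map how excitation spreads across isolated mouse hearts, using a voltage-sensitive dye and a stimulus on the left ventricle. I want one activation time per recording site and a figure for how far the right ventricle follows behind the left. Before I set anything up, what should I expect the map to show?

I expect the broad pattern to be right, but the right ventricle may look later than it is. Its upstrokes often start fast and finish with a slow climb. If I time them halfway up, the extra height from that climb moves the crossing later.

With di-8-ANEPPS and contact fibers, the error at those sites averages about 2 ms. I can't assume the same size with a camera or another indicator, so I need to look at my own traces.

I'll use a fast dye and sample at about 10 kHz to keep the phases apart, then mark each two-phase site. Next I'll retime the whole map by the peak of the Savitzky–Golay derivative. In the di-8-ANEPPS fiber setup, that should leave about 1 ms of error. If half-amplitude times are later only where I have made marks, I'll put that difference down to the criterion.

Both timings go in my report. For any 1–3 ms delay at marked sites, I'll record unipolar electrograms there and let their steepest downstrokes decide whether I call it conduction.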